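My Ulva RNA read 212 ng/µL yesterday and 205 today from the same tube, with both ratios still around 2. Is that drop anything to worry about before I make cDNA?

No, that drop is nothing to worry about, so go ahead and make your cDNA. The readings differ by about 3%, which is ordinary variation from mixing, blanking and pipetting on a microvolume spectrophotometer. Ratios around 2 also suggest a clean prep, with little sign of the polysaccharide carryover that Ulva can give.

Call it 210 ng/µL, so 1 µg is about 4.8 µL and 500 ng is about 2.4 µL. Either suits a typical 20 µL reaction, provided it is within your kit's limit. Thaw the tube on ice, flick it and spin briefly before pipetting, and use the same mass of RNA for every sample you plan to compare.

Absorbance doesn't measure integrity, because fragmented RNA still absorbs at 260 nm. If you haven't yet looked at this prep, running 200 to 500 ng on a gel is a sensible routine check. You want two crisp main ribosomal bands, and extra smaller bands from chloroplast rRNA are normal in a green alga.

If the cDNA is for qPCR, treat the RNA with DNase unless you already have, and include a control without reverse transcriptase. A mix of random hexamers and oligo(dT) is a good default, while oligo(dT) alone suits cloning full-length nuclear transcripts. Diluting the finished cDNA five- to tenfold is a good starting point for qPCR.

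While the tube is thawed, split the remainder into a few aliquots for storage at −80 °C, so that any repeat starts from RNA that has been handled as little as possible.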